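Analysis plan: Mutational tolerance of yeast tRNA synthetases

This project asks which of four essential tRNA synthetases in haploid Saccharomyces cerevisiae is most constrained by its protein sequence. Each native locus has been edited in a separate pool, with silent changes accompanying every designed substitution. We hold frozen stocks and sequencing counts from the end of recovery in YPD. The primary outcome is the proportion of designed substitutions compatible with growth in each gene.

The primary outcome will be measured after further growth. Cells with inactive synthetases may remain detectable through recovery, and their persistence may differ by gene. The existing counts could therefore inflate the four proportions unequally and reorder them.

We will expand each stock, collect generation zero, and maintain triplicate exponential cultures, carrying about 1,000 edited cells per variant at each transfer. Elapsed generations will equal the sum of log2(final OD/starting OD) over passages. Samples at 0, 5, 10 and 15 generations will be sequenced to matched depth per variant.

For each gene, we will plot the proportion of edits with fewer than ten reads over time. Generation 15 will be the endpoint only if all four curves have largely flattened. Otherwise, all pools will continue. That starting figure comes from limited bacterial evidence, so the yeast curves will decide.

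Tolerance will equal substitutions present at the endpoint, with their silent changes, divided by substitutions designed. We will report its decrease since recovery and flag declining survivors, because prolonged growth also removes slow but viable variants.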